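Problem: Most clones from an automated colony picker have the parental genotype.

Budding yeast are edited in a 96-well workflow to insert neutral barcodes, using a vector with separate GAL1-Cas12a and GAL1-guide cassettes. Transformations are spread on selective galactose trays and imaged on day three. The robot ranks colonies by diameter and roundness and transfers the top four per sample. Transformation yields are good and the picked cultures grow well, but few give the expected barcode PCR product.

Likely cause: Ranking by diameter enriches for plasmids whose two GAL1 promoters have recombined. These probably retain the marker without a complete editing system, letting their hosts outgrow cells burdened by nuclease production and repair. Taking more top-ranked colonies repeats the bias.

Remedy: Verify both promoter copies on the map, then set the picker to select small colonies, even for neutral barcodes. Impose a maximum diameter, lower the minimum and keep a strict spacing requirement. Spread thinly, image after four to five days at 30°C, and save the diameters before transfer.

Test eight to twelve small picks with primers outside the donor arms and sequence clean positives. From their edited fraction p, set picks per sample to ln(0.05)/ln(1 − p), rounded up, for a 95% chance of recovering an edit.

Checks: Only a few related vectors support this rule, so genotype some large colonies before fixing the thresholds. After plasmid removal, finished strains should grow like the parent. Otherwise, suspect petites or a harmful insertion.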